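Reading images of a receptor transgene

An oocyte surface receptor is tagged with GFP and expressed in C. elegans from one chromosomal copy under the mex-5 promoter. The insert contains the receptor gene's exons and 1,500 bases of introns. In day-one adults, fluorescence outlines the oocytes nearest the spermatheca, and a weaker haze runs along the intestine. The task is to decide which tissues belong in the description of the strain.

Images like these arise from both the construct's regulatory DNA and the animal's own fluorescence. Gut granules glow without any transgene, which makes intestinal haze easy to dismiss. Yet introns can hold enhancers, and an oocyte receptor expressed from a single-copy germline construct can appear in the intestine as well. Reasoning only from the promoter and translational control misses this. Binding of intestinal GATA factors to introns is a plausible cause, but it has not been demonstrated, and the effect's prevalence and typical strength are unknown.

Begin with an inventory of retained native DNA, treating none of it as inert. Search each intron strand for motifs of tissue-defining factors, particularly the GATA family. Random matches number about 2Lp, where L is intron length and p is the probability of a match at a given position, calculated from base composition. If p is 0.002, these introns would contain about six by chance. Matches thus nominate the intestine as a candidate alongside oocytes without establishing anything.

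The verdict depends chiefly on untagged controls. Photograph whole day-one adults with and without the transgene under identical conditions, including an exposure that reveals faint tissues. Deduct the control mean from the transgenic intestinal intensity, and compare the difference with the controls' animal-to-animal variation. List the intestine as probably positive when a clear difference is particular to the GFP channel and is reproduced by independent insertions.

Where the origin matters, test the intestine for transgene RNA, which separates local synthesis from protein uptake. Follow with site mutations or synthetic introns at the same locus. Unchanged signal directs attention to the promoter, untranslated regions and insertion site. For work requiring oocytes alone, consider a cDNA version with synthetic introns and validate it in the same way.

These results describe only the transgene. Claims about the native receptor's distribution need the endogenous product, and claims about its site of action need rescue that survives removal of the gut expression.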